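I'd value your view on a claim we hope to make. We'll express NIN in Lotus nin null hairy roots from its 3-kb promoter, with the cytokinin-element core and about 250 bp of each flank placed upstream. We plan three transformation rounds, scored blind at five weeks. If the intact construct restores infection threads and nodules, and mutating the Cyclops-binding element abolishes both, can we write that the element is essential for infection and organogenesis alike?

Not on that evidence, because your control would establish that the construct works without establishing how narrowly it works. When an enhancer has been clipped almost to its core, removing another input can tip the gene into failure for processes that a more complete version would still support. The flanks might carry further binding sites or set a useful spacing, but the mechanism remains open.

Your core and flanks add up to about 1 kb, and at that length I would expect exactly the double loss you describe. It could repeat in all three rounds, and the organogenesis half of your claim would still be mistaken.

Give the same mutated promoter about 5 kb of enhancer and nodules form, while root hair infection threads stay absent. Rebuild both constructs with roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. Use fluorescent rhizobia, and tally all nodules separately from infected ones, with sections to confirm. Even the infection claim should be limited to your transgene, since deleting the element at the native locus reduces root hair threads without eliminating them. From the 5-kb pair, you should be able to write that the construct needs the element for root hair infection but can make nodules without it.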